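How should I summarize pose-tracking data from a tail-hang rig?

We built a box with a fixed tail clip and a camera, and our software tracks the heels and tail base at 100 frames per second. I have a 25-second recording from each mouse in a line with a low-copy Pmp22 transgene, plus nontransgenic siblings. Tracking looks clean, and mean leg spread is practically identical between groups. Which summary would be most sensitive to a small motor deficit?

The most promising summary is the hindlimb angle at 4–5 minutes, which means collecting new recordings. Mice with a subtle neuropathy can hold a normal spread for the opening minute or two and lose it little by little, while most unaffected siblings maintain it for six minutes. No frame rate or tracking accuracy can recover a change that begins after the camera stops.

With your ethics committee's agreement, set the rig for one continuous six-minute run per mouse, and stay nearby to release any animal in distress. Keep the abdomen facing the lens. Compute the angle at the tail base between the two heels, dropping climbing and twisting frames by rules fixed before you unblind. Average over 1–2 minutes and separately over 4–5 minutes. Test the group difference in the second average, and report second minus first as the amount of closure. Your sample size is the number of mice, however many frames you have.

The timing is not established for your transgene, so inspect the whole curve, using the siblings to define normal. Check any narrowing against nerve conduction and rotarod performance.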